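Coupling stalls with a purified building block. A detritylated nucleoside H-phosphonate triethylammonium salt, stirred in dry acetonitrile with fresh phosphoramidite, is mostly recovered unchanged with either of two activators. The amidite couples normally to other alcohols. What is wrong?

Most likely the salt is barely dissolving in acetonitrile, which changing activators won't fix. Water, or triethylamine and buffer salts from chromatography, are the other candidates.

Check that it dissolves at 0.1 M. If not, treat it with acid even though the trityl is gone, protecting groups permitting. Stir for 10 minutes in 3% dichloroacetic acid in dichloromethane (24 mL per mmol) with 10 equivalents of water. Add 18 equivalents of pyridine, evaporate without washing and coevaporate three times from dry acetonitrile. Confirm that it now dissolves, then add 1.3 equivalents of amidite alone. The pyridinium dichloroacetate left behind probably serves as your activator.

If a clear solution stalls, run phosphorus NMR. Surviving amidite near 150 ppm indicates failed activation, whereas hydrolysis products around 8 to 15 ppm indicate water. To address both, coevaporate the salt three times from dry pyridine, pump overnight, and couple using 1.5 equivalents of amidite and 2 to 3 of pyridinium trifluoroacetate.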